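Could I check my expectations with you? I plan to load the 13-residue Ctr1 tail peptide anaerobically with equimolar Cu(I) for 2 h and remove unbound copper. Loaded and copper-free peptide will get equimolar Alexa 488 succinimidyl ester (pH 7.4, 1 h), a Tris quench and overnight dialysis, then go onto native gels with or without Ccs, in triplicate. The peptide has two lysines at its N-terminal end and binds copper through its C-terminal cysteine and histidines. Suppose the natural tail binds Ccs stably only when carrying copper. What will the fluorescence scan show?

The most plausible way to get a misleading scan with tidy controls is for the loaded peptide to lose its Cu(I) before meeting Ccs. The dye reports peptide, so every free-peptide band could look normal while you compared two inactive preparations. Only your loading step is specified as anaerobic. Tris competes poorly with a thiolate and histidine site for Cu(I), so dialysis alone should remove little, but oxygen can oxidise the copper and turn the cysteine into a disulfide. Most of the complex would have to go to erase a fluorescent band. That is unlikely without oxygen, but a real possibility overnight in aerated buffer, so keep labelling and dialysis anaerobic too.

The dye could also disturb binding, since it replaces a positive charge with a bulky anionic group. However, it should mainly label the N-terminal amine and lysines, at the opposite end from the metal site, and equimolar ester gives about one dye per peptide at most. Some acylation of the free cysteine in the copper-free sample is possible, but that sample should not bind anyway. Neither effect is likely to reverse the pattern.

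The peptide is only about 1.5 kDa, or 2 kDa labelled, so an ordinary dialysis membrane would let it escape. Use a cutoff of about 0.5 kDa and expect some quenched dye to remain. Peptide loss would be evident in your lanes without Ccs.

With the copper kept reduced, I expect a slower fluorescent band at the Ccs complex position only in the lane containing both loaded peptide and Ccs, with correspondingly less free peptide. Copper-free peptide plus Ccs should resemble the lanes without Ccs, showing only fast-running peptide and residual dye. Measure Cu(I) per peptide after dialysis, especially before believing an absent shift.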